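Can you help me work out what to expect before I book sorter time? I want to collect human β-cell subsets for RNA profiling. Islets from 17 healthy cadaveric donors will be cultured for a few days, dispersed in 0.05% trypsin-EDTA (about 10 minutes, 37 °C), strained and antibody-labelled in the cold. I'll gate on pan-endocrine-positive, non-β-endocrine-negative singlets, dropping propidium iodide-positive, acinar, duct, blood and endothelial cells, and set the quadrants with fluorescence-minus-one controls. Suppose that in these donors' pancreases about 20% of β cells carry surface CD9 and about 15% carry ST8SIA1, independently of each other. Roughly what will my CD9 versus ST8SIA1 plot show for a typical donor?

Let's follow the cells through. Culture comes first, and it can soften β-cell identity. To redraw our plot, though, it would have to switch these particular markers in something like a tenth of the cells. A few days as intact islets is more likely to nudge intensities than to create new populations.

Next, trypsin cuts surface proteins as well as cell contacts. We would lose positives if it pushed them below the gate, but this digestion is mild, and CD9's compact, disulfide-bonded loop is fairly resistant. We know less about the ST8SIA1 epitope, although nothing here points to wholesale loss. EDTA and straining shouldn't select for either marker, and cold labelling limits internalisation.

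Could other cells mimic a subset? Our exclusion gates remove most non-β cells, propidium iodide removes sticky dead ones, and singlet gating limits false double positives. The fluorescence-minus-one controls account for spectral spread.

So we can multiply the frequencies. We expect roughly 68% double negative, 17% CD9 only, 12% ST8SIA1 only and 3% double positive, varying between donors and possibly appearing as shoulders rather than separate clouds. Book time around the rarest quadrant, which gives about 3,000 cells per 100,000 gated β cells before sorting losses.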